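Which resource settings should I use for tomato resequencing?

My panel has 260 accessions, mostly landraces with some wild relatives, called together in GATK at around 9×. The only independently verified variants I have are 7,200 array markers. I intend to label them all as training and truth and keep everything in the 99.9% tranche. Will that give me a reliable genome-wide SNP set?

It may admit many false SNPs. Your setting allows only about seven markers to fail. If hundreds are poorly called in your reads, the model learns from them and the cutoff sinks to accommodate them, however well they performed on the array.

First look up each marker in your raw calls, and reject it if QD < 2, FS > 60, MQ < 40 or SOR > 3. Label only the survivors as training and truth, and recalibrate the unfiltered callset. The supporting evidence is indirect, so confirm that your SNPs recover the clusters seen in high-coverage accessions.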